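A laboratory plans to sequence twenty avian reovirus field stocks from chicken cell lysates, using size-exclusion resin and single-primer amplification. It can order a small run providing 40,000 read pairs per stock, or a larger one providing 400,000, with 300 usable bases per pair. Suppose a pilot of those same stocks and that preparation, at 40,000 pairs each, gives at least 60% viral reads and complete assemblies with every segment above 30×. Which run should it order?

Each pair samples a mixture of viral and host fragments, so mean depth equals pairs × bases per pair × viral fraction ÷ genome length.

When host material surviving the resin leaves that fraction at a few percent, depth collapses and rRNA depletion is needed. Here the fraction comes from the actual field stocks, giving at least 40,000 × 300 × 0.60 ÷ 23,500, or about 300×. A mean cannot guarantee completeness, but the pilot also covers every segment at the planned pooling. Order the small run and keep the preparation unchanged.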